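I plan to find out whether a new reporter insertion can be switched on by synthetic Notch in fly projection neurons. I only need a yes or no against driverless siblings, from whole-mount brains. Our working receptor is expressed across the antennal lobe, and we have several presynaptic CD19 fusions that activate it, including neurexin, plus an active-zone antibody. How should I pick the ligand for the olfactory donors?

**Best answer:** Picking by staining can mean mistaking a promising sight for a finished job. In Hydra, gadolinium produces more engulfing cups without detectably more filled vesicles. In tracing, neurexin fusions can look properly presynaptic yet label non-partners, probably through nonsynaptic contact. Experience is mixed, so anyone mapping connections should check against known non-partners.

That error matters only when a glowing cell is taken to mean a synapse. For you, a neuron of the wrong glomerulus proves that the reporter works just as well as a true partner does. Take any well-expressed fusion, neurexin included, image both groups with identical settings, and accept the insertion if labelling clearly exceeds the siblings' background.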